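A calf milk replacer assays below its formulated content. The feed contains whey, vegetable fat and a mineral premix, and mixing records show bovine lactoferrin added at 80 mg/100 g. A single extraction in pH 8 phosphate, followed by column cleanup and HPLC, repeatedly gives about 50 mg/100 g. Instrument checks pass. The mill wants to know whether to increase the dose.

Leave the dose alone until you know how much added lactoferrin the assay finds in this feed. Protein can stay with the solids, while multivalent metals can hinder its capture on heparin. Recalibrating with pure standards corrects neither problem.

First, spike weighed portions at levels bracketing the target, such as 40, 80 and 160 mg/100 g, and keep others unspiked. Homogenise each in warm 0.2 M phosphate at pH 8, verify the pH, spin, re-extract the pellet and combine the aqueous layers.

Next, pass a measured volume over heparin, wash, and release the protein with buffer containing 1 M NaCl. Run it on a wide-pore C4 column in water and acetonitrile, both containing 0.1% trifluoroacetic acid. Calibrate at 280 nm over 10–250 µg/mL, with r² of 0.995 or better.

Content in mg/100 g equals eluate concentration (µg/mL) × eluate volume (mL) × the ratio of total to loaded extract, divided by ten times the sample mass (g). Subtract the unspiked content from the spiked content, divide by the addition and multiply by 100 to obtain recovery.

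At 90% or above, keep the buffer and investigate mixing and processing. Protein denatured in manufacture may go undetected even when fresh spikes recover well.

Otherwise, prepare fresh phosphate containing, per litre, 120.1 g urea (2 M), 4.68 g NaCl (80 mM), 1.49 g disodium EDTA dihydrate (4 mM) and 1.6 mL Tween 20 (0.16%). Finish by adjusting to pH 6.0, because the mixture recovers less at 7 and less again at 8. The additives work best in combination. This urea level permits binding, but much more salt disrupts it. At contents under 100 mg/100 g, consider two or three extractions even with additives.

Finally, confirm that standards bind and repeat the spikes, adding some after extraction to isolate column losses. The recipe has support from one laboratory's dairy work, so feed needs its own validation. Even plain phosphate, though often adequate, gives unexplained differences between laboratories, especially with partially hydrolysed formula.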